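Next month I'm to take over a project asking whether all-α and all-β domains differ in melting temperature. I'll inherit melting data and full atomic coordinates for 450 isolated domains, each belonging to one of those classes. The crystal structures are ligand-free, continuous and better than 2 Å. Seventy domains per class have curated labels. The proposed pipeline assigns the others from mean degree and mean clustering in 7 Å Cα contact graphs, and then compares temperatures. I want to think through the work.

The temperature comparison depends on the labels, and the labels depend on the contact rule. At 7.0–8.5 Å, the two classes overlap in these averages. I would end up comparing two mixtures, which could hide a real difference in melting temperature. The same averages separate the classes near 5.5 Å, so the cutoff is what I need to change.

1. I'll build Cα graphs at 5.0, 5.25, 5.5, 5.75, 6.0, 7.0 and 8.5 Å, with chain neighbours included. I need close spacing because separation only appears below about 6 Å, and by 5.0 Å clustering is near zero.
2. I'll calculate k = 2E/N, with E links and N residues. C will be the residue mean of 2t/[d(d−1)], with d the degree and t the links among neighbours.
3. I'll fit a logistic regression on k and C at each cutoff and score it on held-out families. If accuracy stays high around the best value, I'll use that value and note the window.
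4. If the window is too tight, I'll test chemical links, ignoring hydrogens. These join consecutive residues, donors and acceptors within 3.8 Å, and disulfide sulfurs within 2.2 Å. They also join side-chain carbons of Ala, Val, Leu, Ile, Met, Phe, Trp, Pro or Tyr within 5.0 Å, and side-chain nitrogen and oxygen atoms of Arg, Lys, His, Asp or Glu within 6.0 Å. I'd tune the hydrogen-bond distance first. Taking all heavy-atom contacts within 5.0 Å would not separate the classes.
5. If neither construction works, I'll review coordinates and labels before turning to other measures.

A working network should get about nine domains in ten right, or more. Once I have it, I'll refit on all 140 curated domains, assign the other 310, and compare melting temperatures between the resulting groups.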